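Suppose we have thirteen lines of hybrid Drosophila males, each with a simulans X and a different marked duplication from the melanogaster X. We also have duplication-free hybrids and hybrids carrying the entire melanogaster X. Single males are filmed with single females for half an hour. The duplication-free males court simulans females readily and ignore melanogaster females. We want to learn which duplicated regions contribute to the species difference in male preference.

A male courts only when none of a female's cues puts him off. As a simple model, write his courtship probability as p = v × a × b, where v is his general eagerness and a and b are his acceptance of two cues. A duplication may raise a, but if b is near zero for melanogaster females, p stays near zero. We therefore need females with weaker deterrents that retain the donor cue. F1 females, which carry 7,11-heptacosadiene, are candidates.

Carrying a marked duplication can also cut v by half or more, which confounds comparisons with duplication-free males. Within a line, however, v multiplies the responses to both targets and cannot change which is favored. The procedure follows from these two points.

1. Breed F1 females by confining melanogaster virgins a few hours old with twice as many week-old simulans males.
2. Pilot all three female types with duplication-free hybrids and a few lines. F1 females should be courted sometimes but clearly disfavored. Confirm that hybrids with the entire melanogaster X reverse the ranking.
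3. Divide each line evenly between F1 and simulans females. Allow roughly 80 males per target per line for 80% power to detect a gap of 25 to 30 percentage points.
4. Score a male as courting if he courts in at least three of the 30 minutes.
5. Compute D = fraction courting F1 females − fraction courting simulans females. Apply Fisher's exact test with Holm correction, and seek positive D, taking the other lines as the reference.
6. Offer hit lines simulans females perfumed with the pheromone or solvent alone. More courtship of perfumed females ties the effect to that cue.

Evidence for this design is thin, so check hits with fresh males and overlapping duplications. Duplications miss recessive donor alleles, so a negative result cannot exclude a region.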